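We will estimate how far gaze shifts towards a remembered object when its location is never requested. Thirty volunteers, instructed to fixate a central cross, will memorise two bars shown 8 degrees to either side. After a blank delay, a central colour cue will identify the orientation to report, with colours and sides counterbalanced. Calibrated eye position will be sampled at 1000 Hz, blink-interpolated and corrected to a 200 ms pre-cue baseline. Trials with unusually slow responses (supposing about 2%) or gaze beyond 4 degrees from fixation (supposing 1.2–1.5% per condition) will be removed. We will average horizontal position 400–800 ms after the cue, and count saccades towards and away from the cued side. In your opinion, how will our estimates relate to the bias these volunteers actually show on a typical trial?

The obvious reading is that the estimates will represent these volunteers' usual behaviour well. The cue is central and colours and sides are counterbalanced, so neither the cue's position nor a general preference for one side should create a bias towards the remembered bar. Baseline correction removes existing offsets, and about 96–97% of trials remain. I would expect a mean shift of a fraction of a degree, with more small saccades towards the cued side than away from it.

What could undo this is the 4 degree limit. The bars were 8 degrees out, so any full look back to one is discarded. If such looks were common, the analysis would remove the main behaviour and make the bias appear to consist only of tiny movements. That would require many excluded trials, however, and here the rule removes only 1.2–1.5%, about one in seventy to eighty, at similar rates across conditions. Even if every one were a look at the cued location, at least 98.5% of trials would contain no such look.

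Those rare trials could move an all-trials mean, by roughly 0.1 degrees at the extreme where all went to the cued location and stayed for the entire window. But that addition would come from exceptional trials and would not describe a typical one. Each also contributes only a saccade or two to the counts. Removing the slowest 2% of responses likewise leaves the bulk of the distribution intact.

The obvious reading holds. Mean position will give the average shift during ordinary fixation, and the saccade counts will show how much more often the eyes move towards the remembered side than away. Together they should fairly describe the bias these volunteers typically show in this task.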